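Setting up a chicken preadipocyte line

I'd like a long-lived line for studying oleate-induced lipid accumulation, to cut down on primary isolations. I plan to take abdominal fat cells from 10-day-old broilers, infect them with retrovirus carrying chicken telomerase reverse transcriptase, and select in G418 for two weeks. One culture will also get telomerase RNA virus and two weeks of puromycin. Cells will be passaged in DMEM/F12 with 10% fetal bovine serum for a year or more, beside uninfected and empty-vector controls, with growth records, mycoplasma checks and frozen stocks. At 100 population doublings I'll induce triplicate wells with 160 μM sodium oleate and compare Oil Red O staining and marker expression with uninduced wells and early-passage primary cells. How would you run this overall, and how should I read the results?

Run it as planned. If the cells reach 100 doublings and respond to oleate much as early-passage primary cells do, you have a useful line for studying lipid accumulation.

Use a virus envelope that infects chicken cells, such as VSV-G, and set both antibiotic doses with kill curves. Confirm telomerase activity, split before confluence, record cumulative doublings and freeze stocks every 10 to 20 doublings. Uninfected and empty-vector cultures should senesce, while successful cultures keep dividing, possibly after a slow phase.

Induce at matched density, with the same albumin carrier in uninduced wells. Normalize extracted Oil Red O to cell number, and measure PPARγ, C/EBPα and FABP4. More droplets together with a primary-like marker response indicate retained adipogenic capacity, whereas droplets alone indicate fatty acid storage. Repeat the induction on separate passages, since triplicate wells measure only technical variation.

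Could retroviral insertion and a year in culture make the cells malignant? Telomerase maintains telomeres but generally leaves growth controls intact, and transformation usually needs further oncogenic changes. A change that mattered for your purpose should also appear as an altered oleate response, which you are already comparing directly with primary cells. With normal monolayer growth and a matching response, transformation is no reason to reject the line. Bank it at that passage and work from those stocks.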